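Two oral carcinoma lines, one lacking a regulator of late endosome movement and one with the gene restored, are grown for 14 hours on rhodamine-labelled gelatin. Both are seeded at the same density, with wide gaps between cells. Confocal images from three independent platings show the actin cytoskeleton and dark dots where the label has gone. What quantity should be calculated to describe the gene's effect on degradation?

Start with how a dot forms. A cell can digest the gelatin it touches, or release protease on vesicles that digest elsewhere. Let U be the count under a filled actin mask and O the count outside it.

Suppose the knockout multiplies U by u and O by v. With equal cell numbers, pooled dots per cell change by

(uU + vO) ÷ (U + O).

This is a weighted average of u and v, so it understates the larger change. Counting under cells recovers only u, although v can be much greater. The counts must stay apart.

Each then needs its own denominator. U comes from degrading cells, giving local activity = U ÷ degrading cells, reported with the percentage of cells that degrade. O accumulates on exposed gelatin, giving distant activity = O ÷ (field area − mask area). That ratio requires matched density and time, and a no-cell coverslip to estimate false dots.

Finally, O includes footprints, which increase with travel. Track both lines on the same gelatin. If the line with higher distant activity is no faster, travel is an unlikely cause. More active cells could still leave more footprints, so test secretion directly.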